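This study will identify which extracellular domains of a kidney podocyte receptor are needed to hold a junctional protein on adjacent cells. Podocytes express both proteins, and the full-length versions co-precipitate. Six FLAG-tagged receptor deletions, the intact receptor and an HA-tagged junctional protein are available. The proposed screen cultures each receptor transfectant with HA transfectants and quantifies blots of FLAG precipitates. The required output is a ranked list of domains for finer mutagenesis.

Deletions can be ranked only in a format where intact receptor captures protein from neighbours. The receptor may need junctional protein in its own membrane to do so. In that case, the proposed screen would be blank for every construct, regardless of replication. We will therefore settle the format first.

1. We will check the host line for endogenous junctional protein and make a version with a cytoplasmic Myc tag that spares binding motifs. Receptor cells will never receive the HA version.
2. The decisive mix will pair cells expressing intact receptor plus the Myc version with HA cells. Receptor-only cells paired with HA cells will run alongside, at comparable receptor and HA expression.
3. Myc-only cells paired with HA cells will measure background without bait. Receptor-plus-Myc cells paired with empty-vector cells will measure antibody cross-reactivity.
4. Populations will be trypsinized and mixed about 24 hours after transfection, then cultured for 48 hours. The decisive mix's populations will also be grown and lysed separately, and their lysates combined.
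5. Inputs and FLAG precipitates will be blotted for all three tags. The score will be precipitated HA divided by precipitated FLAG. Myc will not count, since it can come from the receptor's own cell.
6. A positive score must exceed the cross-reactivity and combined-lysate controls, with the no-bait control clean. If only the decisive mix passes, every deletion will be co-expressed with the Myc version. If both pass, the simpler format will suffice. If neither passes, we will report association as undetected and rank nothing.
7. Deletions that reach the surface normally will be ranked by their score divided by the intact receptor's score, lowest first.

Evidence for this dependence is qualitative and narrow, which is why we will test both formats. If it applies, a deletion could lower the score by disrupting association within the receptor's own membrane, so a highly ranked domain need not touch the neighbour's protein directly.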